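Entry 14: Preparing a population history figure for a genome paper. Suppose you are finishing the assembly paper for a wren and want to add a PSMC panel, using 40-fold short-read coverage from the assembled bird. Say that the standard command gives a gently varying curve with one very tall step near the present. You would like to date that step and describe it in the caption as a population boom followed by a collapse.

Diagnosis: An extreme peak occupying a single interval is a recognized PSMC artifact, so test it before dating it.

Procedure: Keep your run with `-p "4+25*2+4+6"`. Add runs with `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, altering nothing else, and put all three on one plot. These patterns break up the first interval, which can clear a spike. Doing so can also introduce one. That has not been established in songbirds, but it is a reason to retain the original curve and inspect both alternatives.

If the step disappears or peaks change between runs, leave those peaks out of the biological account. A reasonable main panel is the curve in which single intervals stand out least from their neighbors. Do not count rises several intervals wide against a curve.

If the step remains throughout, review read depth, mapping quality and masking, and describe that period as unresolved unless another method backs it up.

Reporting: Name the displayed pattern and your reason for choosing it, place the other curves in the supplement, and write the caption around the broad trends they share.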